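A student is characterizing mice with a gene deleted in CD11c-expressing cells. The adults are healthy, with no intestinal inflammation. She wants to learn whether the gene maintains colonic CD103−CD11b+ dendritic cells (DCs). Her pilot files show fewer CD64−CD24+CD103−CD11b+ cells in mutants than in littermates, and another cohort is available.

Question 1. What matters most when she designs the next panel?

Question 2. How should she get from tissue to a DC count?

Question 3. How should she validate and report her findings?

Answer 1. She must stain CD14 and CD26 together. In normal colon, close to 30% of her gate is CD14+, and this portion holds both true DCs and atypical macrophages. Lacking CD64, F4/80, CD88 and CX3CR1, the macrophages survive routine exclusion, so her decrease could reflect lost DCs, lost macrophages or both. Rejecting every CD14+ cell would hide any effect on the Th17-inducing CD14+ DCs.

Answer 2. She should take identical regions from all mice, since both CD14+ subsets are plentiful distally and the macrophages are also prominent proximally. Starting with live, lineage-negative CD45+MHCII+ cells, she removes anything positive for Ly6C, CD64 or CD88, leaving CD14 outside the dump channel. She selects CD11c+CD24+ cells, narrows to CD103−CD11b+, and plots CD14 versus CD26. Staining controls set the boundaries, with CD103+ DCs anchoring CD14−CD26+ and conventional macrophages anchoring CD14+CD26−.

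Within her gate, CD14−CD26+ events are conventional DCs, CD14+CD26+ events are colon-specific DCs, and CD14+CD26− events are atypical macrophages. Recovered DCs equal the parent count multiplied by the combined fraction in the two CD26+ gates. She measures that fraction in every mouse, because a flat 30% deduction would remove real DCs and ignore genotype differences.

Answer 3. She should sort the three populations separately. DCs should appear dendritic, phagocytose weakly and elicit IL-17 from naive OT-II cells with peptide and TGFβ. Macrophages should be vacuolated and readily engulf zymosan. FLT3L deficiency or Zbtb46-directed ablation should remove at least half the DCs while mostly sparing the macrophages. IRF4 or CCR2 dependence cannot help, as both CD14+ subsets need both.

Her pilot counts should be labeled "CD64−CD103−CD11b+ mononuclear phagocytes," with a note that they probably overstate DCs. The classification derives from one laboratory's steady-state adult mice, and precursor tracing and full transcriptional profiling are still outstanding.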